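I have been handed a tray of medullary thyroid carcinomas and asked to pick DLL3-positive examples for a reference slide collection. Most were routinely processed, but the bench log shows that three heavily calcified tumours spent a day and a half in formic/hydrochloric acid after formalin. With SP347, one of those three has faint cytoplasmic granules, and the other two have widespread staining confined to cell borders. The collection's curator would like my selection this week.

My first instinct is that anything still staining after so much acid must be plentiful. That assumes acid only subtracts. With this antibody, long exposure can also create membrane staining in negative cells, and I have no reason to think a thyroid origin protects against it.

I need to read location together with processing, so I will list cytoplasm, membrane, reagent and time for each block. The faint granular case has the expected pattern. I can call it positive, noting that its intensity may be reduced. The two with borders alone go down as "indeterminate, possible decalcification artefact" and stay out of the collection, however extensive their staining. I cannot call them negative, because real signal may have gone. I will read the routinely processed cases normally, including mixed patterns.

I will ask whether a soft part of either held tumour was embedded without decalcification and stain that, since repeating these blocks would settle nothing. The evidence is only from cell lines, so I should also run a known negative through our acid schedule beside a formalin-only match.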